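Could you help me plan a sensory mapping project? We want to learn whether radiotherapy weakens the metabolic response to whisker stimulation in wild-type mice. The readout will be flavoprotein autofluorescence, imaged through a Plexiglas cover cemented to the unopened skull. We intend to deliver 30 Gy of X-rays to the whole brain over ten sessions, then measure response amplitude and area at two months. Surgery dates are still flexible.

The customary design is to implant, map, irradiate and remap, but it assumes that the cover transmits light equally well throughout. Anecdotally, X-ray treatment can spoil the view through an implanted window. That could distort your faint responses, and untreated covers on sham mice would give you no correction.

Your two-month question can be answered between groups. Randomize mice of one age to radiation or sham sessions with the same anesthesia, and attach the covers afterwards. Nobody has pinned down the ideal delay, but leave time for healing and, if you image awake, a week of habituation. Match both animal age and time since surgery at imaging.

Should individual starting maps become necessary, first follow a few covered mice for two months after real or sham treatment, and implant early only if both sets remain clear.

For the present project, irradiate first. Since later surgery may not prevent every optical change, measure clarity, reflectance and vessel sharpness at constant settings, and confirm that the groups match before comparing whisker responses.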